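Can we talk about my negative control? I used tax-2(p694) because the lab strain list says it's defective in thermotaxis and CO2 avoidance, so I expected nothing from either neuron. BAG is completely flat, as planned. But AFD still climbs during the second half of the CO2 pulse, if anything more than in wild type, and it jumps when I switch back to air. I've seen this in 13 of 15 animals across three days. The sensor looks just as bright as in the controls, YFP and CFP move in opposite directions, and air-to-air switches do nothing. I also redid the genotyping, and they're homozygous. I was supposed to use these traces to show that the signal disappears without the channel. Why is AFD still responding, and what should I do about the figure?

The likeliest problem is that p694 isn't a null. It's a promoter deletion that abolishes BAG's CO2 response but leaves AFD with an enhanced late rise, and defective thermotaxis doesn't prove that AFD has no channel left. Your controls make a convincing case that the calcium signal is real.

Why the rise persists is unsettled. AFD could retain some channel activity or receive altered input from other neurons, and strain background or sensor level could contribute.

Image the null tax-2(ot25) alongside wild type and p694, with tax-4(p678) as an independent check. Expect ot25 to lose the late rise but keep some response, so even it won't give you a flat control. Sensors driven by gcy-8 are dim in these nulls, so keep and genotype dim animals during crosses. Lengthen exposures, match the wild-type settings, and confirm that a normal rise would exceed the noise.

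AFD-specific rescue will test whether the channel acts there. For whatever persists, try unc-13 and unc-31 backgrounds to test for synaptic and peptide input. While the crosses grow, give p694 a warming ramp, since an AFD response would suggest residual channel function.

Don't use these traces to claim that the signal disappears, or that the rise doesn't need TAX-2. Show both neurons, including all 15 animals. Quantify AFD's initial dip, late rise and spike on return to air separately, since both tax-2 alleles seem to lose the dip and a whole-pulse average would blur that. You can say that p694 abolishes the BAG response while AFD's late rise and spike persist, leaving AFD's channel requirement open until you've imaged the null.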